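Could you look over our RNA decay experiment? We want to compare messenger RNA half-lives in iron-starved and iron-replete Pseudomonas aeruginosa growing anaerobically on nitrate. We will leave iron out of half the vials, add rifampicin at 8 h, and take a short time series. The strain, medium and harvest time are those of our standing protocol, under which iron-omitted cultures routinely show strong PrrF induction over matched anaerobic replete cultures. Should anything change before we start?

Your way of limiting iron can stay. Omission causes trouble when poor growth or low cellular iron is the only evidence of a starvation response. Without oxygen, one P. aeruginosa strain at least can nearly stop growing in iron-omitted nitrate medium while hardly inducing PrrF. That is when adding the Fe(II)-binding protein calprotectin to replete medium is useful.

The outcome is not the same in every lab, which is why each needs its own PrrF comparison. Your standing protocol supplies exactly that, in the right strain and medium and at the right time. With induction confirmed, omission is preferable because it costs less and is more specific to iron than a protein that binds several metals.

Grow both conditions in triplicate from one preculture, and take your usual PrrF sample just before adding rifampicin. Stabilise the RNA immediately at each time point, normalise to a stable reference or spike-in, and fit the decay for each culture separately. Go ahead with iron omission.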